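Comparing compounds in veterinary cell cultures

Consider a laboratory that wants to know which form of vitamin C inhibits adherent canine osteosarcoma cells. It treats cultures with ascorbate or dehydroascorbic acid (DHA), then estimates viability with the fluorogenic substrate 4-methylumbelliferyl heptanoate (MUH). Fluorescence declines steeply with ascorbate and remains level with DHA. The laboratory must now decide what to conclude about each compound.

Ordinarily, fluorescence is read as cell number, but this assumes that treatment leaves esterase activity per cell unchanged. In glioblastoma cultures, DHA can reduce cell protein by up to about half while barely moving MUH, even though MUH detects ascorbate toxicity well. The evidence is narrow, and canine cells may behave differently. The level curve is therefore the result to check.

Repeat the exposure and, immediately after reading MUH, wash the same wells with cold PBS and fix them in 10% trichloroacetic acid for 30 minutes at 4 °C. Rinse with water, dry, and stain with 0.4% sulforhodamine B in 1% acetic acid for 10–30 minutes. Rinse in 1% acetic acid, dry, dissolve in 10 mM Tris base, and measure absorbance at 520 nm minus 620 nm. Count cells in parallel wells.

Express both blank-corrected signals as percentages of untreated controls. Falling protein and counts establish an effect despite steady fluorescence, although demonstrating death requires a dead-cell stain. If counts match MUH throughout, MUH suffices for those conditions.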